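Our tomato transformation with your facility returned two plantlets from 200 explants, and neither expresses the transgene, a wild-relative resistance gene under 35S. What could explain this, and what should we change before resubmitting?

My best guess is that the resistance gene is harmful when driven by 35S. Overexpressed immune receptors can trigger cell death without a pathogen, so expressing cells are lost during regeneration and the survivors are escapes or carry silenced or truncated insertions. Two plants from 200 explants is low for an amenable cultivar, although a difficult genotype, poor selection or a faulty construct could also explain it.

First, ask us how other constructs performed in that cultivar over the same period. Normal recovery points to your construct, while poor recovery throughout points to the genotype or our procedure. Test both plantlets by PCR for the marker and both ends of the transgene. If all are absent, they are escapes and selection needs checking. A marker with a partial or silent gene fits toxicity, though two plants cannot prove it. Check expression by RT-PCR with a reference gene and a control without reverse transcriptase, and sequence the whole plasmid, ideally recovered from the Agrobacterium stock.

The quickest test of toxicity is to infiltrate the construct into Nicotiana benthamiana beside an empty vector, at an OD600 of about 0.3, and watch for five days. Necrosis from your gene alone is only suggestive, because some receptors activate benthamiana's own NRC helper proteins without an effector yet work normally in tomato. Check in tomato leaves before rejecting a construct on that basis. A healthy patch does not clear it, because the effect may depend on a tomato protein or longer exposure.

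For resubmission, I would use the genomic gene with its own promoter and terminator, taking roughly 2 kb upstream and 1 kb downstream. If those are unavailable, try a weaker promoter such as nos, or one from a related tomato resistance gene. If you have the matching effector, confirm that the new version responds only when it is present, using tomato leaves if benthamiana still reacts to the gene alone. Request a parallel GFP or empty-vector transformation, use an amenable cultivar such as Moneymaker if it is susceptible to your pathogen, and aim for ten or more independent lines.

Should the native version also fail while the control regenerates well, move to an inducible promoter.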